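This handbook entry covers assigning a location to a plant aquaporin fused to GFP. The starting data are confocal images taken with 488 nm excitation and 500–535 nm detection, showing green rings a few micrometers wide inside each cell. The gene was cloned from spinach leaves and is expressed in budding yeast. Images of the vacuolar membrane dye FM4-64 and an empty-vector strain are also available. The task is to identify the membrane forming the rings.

In cells with chloroplasts, autofluorescence can imitate a GFP-labeled envelope, so rings around those organelles need lifetime or spectral verification. Yeast has no chloroplasts, whatever the source of the gene. Ordinary marker comparison is appropriate here.

1. View the empty-vector images with the same acquisition and display settings as the fusion. This routine control shows how much signal depends on the construct.
2. Choose healthy cells with unsaturated signal. Dead cells can fluoresce broadly, and saturation makes neighboring membranes harder to separate.
3. Overlay GFP and FM4-64, and draw intensity profiles across the rings. Coincident peaks support a vacuolar membrane location because the dye accumulates there after a chase.
4. Compare any unmatched rings with an endoplasmic reticulum marker. The reticulum surrounding the nucleus also forms a ring and often retains foreign membrane proteins.
5. Repeat with independent transformants and report the compartment whose marker consistently matches. State that the location was determined in yeast, since targeting in spinach may differ.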